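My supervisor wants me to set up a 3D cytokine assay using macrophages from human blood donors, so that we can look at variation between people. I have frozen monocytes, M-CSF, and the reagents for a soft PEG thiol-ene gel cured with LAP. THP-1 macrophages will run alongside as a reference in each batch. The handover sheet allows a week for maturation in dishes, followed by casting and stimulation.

That schedule puts mature, freshly detached macrophages through radical polymerization. With THP-1, this can give poor survival even when monocytes do well in the same cure. If donor cells are also vulnerable, apparent differences between people could just be differences in how many cells lived.

For the reference gels, I will reverse the schedule. I will encapsulate suspension THP-1 monocytes at 5 million cells/mL, treat the gels with 200 nM PMA for 72 hours, and wash at least twice before stimulating in PMA-free medium.

For donor cells, the better order is an open question. The evidence comes from one line in one soft gel, and reports from other labs are mixed. I will split one donor's monocytes, embedding half before our usual M-CSF treatment and half after it, and test THP-1 both ways too. I will score live and dead cells 1, 3, and 7 days after casting and check macrophage markers against dish-grown cells. Only then will I thaw the remaining vials, and I will normalize all secretion to viable cells.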